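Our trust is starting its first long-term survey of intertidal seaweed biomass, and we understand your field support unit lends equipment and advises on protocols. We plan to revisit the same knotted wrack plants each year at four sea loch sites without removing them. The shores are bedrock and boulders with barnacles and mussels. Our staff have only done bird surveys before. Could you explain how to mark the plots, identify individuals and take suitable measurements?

We suggest permanent plots in which you measure each plant's length and its girth near the base, where mussels interfere less. Together these predict weight well. Start with about ten 50 × 50 cm plots per site, placed randomly along the middle of the wrack zone at similar tidal heights. Try a few first, as a dense plot can take 40 minutes or more.

Mark two opposite corners with stainless steel screws, wall plugs and numbered washers, drilled into bedrock or immovable boulders. Marine epoxy putty also works on rock scraped clean of barnacles. Get the landowner's permission and check whether protected site consent is needed. The weed will hide your markers, so take photographs and tape distances from two obvious features as well as GPS positions.

Knotted wrack has long straps with single large bladders and no midrib. Trace the fronds down to the holdfast, the attachment on the rock, and treat everything arising from it as one plant. Where holdfasts merge, record one clump and keep that grouping every year. Include only plants attached inside the plot, map their positions, and put a loose numbered tag around a sturdy frond base. Rely on the map, since tags get lost.

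Measure the longest frond to the nearest centimetre. Then measure the girth around all fronds 2 to 3 cm above the holdfast, with a sewing tape at consistent height and tension. The widest girth predicts weight better on clean plants, but heavy mussel settlement inflates it, which can look like growth. Mussel threads also bind the fronds, and pulling them apart breaks them, so leave tangles intact. Note breakage, mussels and attached growth, count plants under 10 cm separately, and record arrivals and losses. Survey in the same late summer fortnight, after the spring reproductive swellings have dropped, and have staff independently measure the same ten plants each season.

To convert to biomass, measure, clean and weigh at least 50 plants (ideally about 200) of all sizes from outside the plots, across all four sites, then fit log weight against log(length × basal girth). If cutting is ruled out, use length × basal girth² as a rough index, or a published equation based on basal girth for approximate weights. Trust plot totals more than small changes in single plants.

The main equipment to request is a cordless hammer drill, quadrats, tapes and a GPS. Work in pairs on a falling tide, with an agreed leaving time, as weed-covered boulders are very slippery.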